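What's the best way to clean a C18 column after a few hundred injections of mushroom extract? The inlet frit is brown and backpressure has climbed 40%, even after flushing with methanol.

Replace the guard or inline filter if you have one, then backflush the column. The brown material is probably polymerised phenolics with protein and polysaccharide, which methanol removes poorly.

1. Check the pressure without the column to exclude a blockage elsewhere.
2. Confirm that the manufacturer allows reverse flow, since some columns, particularly those below 2 µm, don't. Run the outlet straight to waste at half your normal flow.
3. Flush with 20 column volumes of 95:5 water and methanol, at 40°C if permitted, to remove salts and sugars. One volume is about 1.5 mL for a 150 × 4.6 mm column.
4. Follow with 20 volumes each of acetonitrile and isopropanol, slowing down for the viscous isopropanol.
5. If pressure stays high, try several gradients from 5 to 90% acetonitrile with 0.1% TFA to shift protein. Use formic acid for LC-MS columns.
6. Restore the normal direction, equilibrate, and check a standard's retention, peak shape and pressure.

Some staining can remain harmlessly. If pressure is still high or peaks split, change the frit if it is replaceable, or retire the column, which has had a fair life. Avoid alkali, which dissolves silica.

In future, use a guard cartridge, and dilute extracts into starting mobile phase before spinning and filtering at 0.2 µm, so that anything that precipitates does so before injection.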